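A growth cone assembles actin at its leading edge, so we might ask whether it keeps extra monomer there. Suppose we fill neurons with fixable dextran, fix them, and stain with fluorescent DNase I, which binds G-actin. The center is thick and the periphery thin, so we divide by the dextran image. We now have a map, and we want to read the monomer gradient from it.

That division handles thickness, but the probe also sticks to pointed ends and mitochondria. You might guess that the filament-rich edge suffers most. Yet mitochondria crowd the center, where they raise the numerator and, by excluding dextran, lower the denominator. Our map therefore probably understates peripheral enrichment. The evidence for that direction is slim, so test it in your own neurons.

Blocking the probe with G-actin won't help, because it suppresses binding to monomers and filament ends alike. Instead, let the monomer escape. Give living sister cells 3–5 minutes in 1% Triton X-100, in an osmotically matched stabilizing buffer with 10 µM each of phalloidin and taxol. Wash once, and only then fix. The order matters, because fixation traps monomer.

Stain and image both groups identically, and subtract background. Now, region by region, divide the extracted cells' mean DNase I intensity by that of the fixed-first cells. No dextran enters this calculation. Present these residual fractions with your gradient. If the center retains proportionally more, your estimate is probably conservative. If the edge does, the gradient may be spurious.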